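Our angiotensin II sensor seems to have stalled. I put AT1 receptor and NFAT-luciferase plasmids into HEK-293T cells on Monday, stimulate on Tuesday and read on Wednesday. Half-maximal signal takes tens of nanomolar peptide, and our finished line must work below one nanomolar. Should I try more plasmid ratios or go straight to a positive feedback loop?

Taking that midpoint as the design's limit could understate its sensitivity by over two orders of magnitude. Transient delivery gives cells widely differing plasmid loads, the likely culprit, and new ratios will not even them out. Integrate AT1 with a selectable Sleeping Beauty transposon and select for about ten days. Transfect the reporter into that pool, then measure EC50 using vehicle and 1 pM to 10 µM peptide for 24 hours. Run your current format alongside, since the improvement is not guaranteed. Build the loop only if stable cells still miss your range.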